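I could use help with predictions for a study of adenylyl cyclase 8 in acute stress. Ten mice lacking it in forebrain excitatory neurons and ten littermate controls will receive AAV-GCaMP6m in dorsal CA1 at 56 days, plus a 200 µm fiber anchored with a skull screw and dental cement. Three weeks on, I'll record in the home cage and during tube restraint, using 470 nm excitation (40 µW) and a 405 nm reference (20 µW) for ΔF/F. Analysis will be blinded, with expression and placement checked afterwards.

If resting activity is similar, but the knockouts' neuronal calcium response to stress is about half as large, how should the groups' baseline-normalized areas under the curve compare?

Fiber photometry works best on bright, densely labelled populations whose calcium signals exceed optical artefacts and stay within the indicator's range. Dorsal CA1 three weeks after GCaMP6m delivery generally meets those conditions.

Restraint could nevertheless add signal through fiber movement or altered blood flow. A shared artefact as large as the control response would turn a true ratio of 0.5 into 0.75. However, the anchored implant and 405 nm reference should remove most movement and part of the blood effect. A residual of one tenth of the control response would shift the ratio only to roughly 0.45–0.55.

Proportionality also requires similar resting fluorescence and little saturation. Resting activity is stipulated to be similar, ΔF/F largely cancels expression differences, and sparsely firing CA1 neurons should seldom saturate the indicator.

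The knockouts' stress-evoked area above baseline should therefore be roughly half that of controls over equal time windows, with similar home-cage values. If normalization means dividing by the home-cage area, the halving applies to the change from baseline: controls at three times baseline would correspond to knockouts at about twice baseline.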